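When is a slow cell not really slow? Lung lines grown in air build surface liquid of different depths. A deeper layer possibly delays nanoparticles on their way through, so the cells appear to transport them poorly. Any readout shaped by surrounding structure can misrank groups that differ in that structure.

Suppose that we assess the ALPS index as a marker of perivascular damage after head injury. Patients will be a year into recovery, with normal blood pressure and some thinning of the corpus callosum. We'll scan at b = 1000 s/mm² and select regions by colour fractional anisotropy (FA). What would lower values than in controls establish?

They would leave the cause open, since these groups differ in a structure that can affect the readout. Callosal fibres run left to right, the direction ALPS rewards. Where the liquid may lower apparent transport, these fibres raise the index. Patients who have lost some could therefore seem to have impaired clearance.

Crossings inflate ALPS even in pure blue or green voxels with normal FA, so proceed as follows.

1. Compute λ2/λ3, the middle tensor eigenvalue divided by the smallest.
2. Black out values above about 1.8 on the colour map.
3. Working blind, place regions clear of black voxels and lesions.
4. Report masked and ordinary indices, noting that a reduced gap may reflect fibre loss.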